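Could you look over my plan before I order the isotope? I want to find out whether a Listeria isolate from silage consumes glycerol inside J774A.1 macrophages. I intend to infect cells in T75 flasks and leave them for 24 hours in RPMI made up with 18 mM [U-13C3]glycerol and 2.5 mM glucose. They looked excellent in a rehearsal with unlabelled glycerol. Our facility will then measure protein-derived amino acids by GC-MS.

Change the medium and the timing first. That little glucose can eliminate glycerol labelling in both macrophages and bacteria, giving you excellent-looking cultures and a false negative. The cells do suffer without glucose, so protect them with a short experiment.

1. Expand them in normal glucose-containing RPMI.
2. When you infect, wash and move them into glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Leave glucose out of subsequent changes too.
3. Include a reference wild type, plus a glucose-fed infection for comparing viability and bacterial counts.
4. Stop at about six hours and submit host and bacterial protein separately.
5. Compare their 13C excess after correcting for natural abundance.

Bacteria labelled well above the host probably use glycerol directly, although this will not tell you how much they use in glucose-fed cells. If neither fraction is labelled, suspect delivery and draw no conclusion about the isolate.

The evidence for glucose interference is limited, with no safe concentration established. Adding tracer to your glucose-fed flask would test it in your hands.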